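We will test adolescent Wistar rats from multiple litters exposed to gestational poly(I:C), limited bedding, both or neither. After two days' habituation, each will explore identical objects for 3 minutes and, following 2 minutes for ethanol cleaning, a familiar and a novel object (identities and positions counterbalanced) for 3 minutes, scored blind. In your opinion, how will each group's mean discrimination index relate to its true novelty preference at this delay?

The discrimination index is the difference between novel and familiar exploration times divided by their sum, so it largely adjusts for differences in overall exploration. What matters is whether anything besides novelty systematically divides that time.

A rat might favour one side of the arena and spend longer with whichever object stands there. With positions counterbalanced within each group, this raises some scores and lowers others. A strong bias could still compress the mean towards zero, but ordinary biases barely do so. As a rough illustration, if side and novelty preferences multiply, a 60:40 side bias reduces a true index of 0.30 to about 0.29. Halving it would take a bias near 85:15, and nothing suggests that in a habituated arena. Counterbalancing handles unequal object appeal in the same way.

Three minutes of familiarisation might also be too little for rats made hesitant by early adversity. However, habituated adolescents generally investigate objects readily, and a two-minute delay demands little retention. A group would have to sample the objects very sparsely for its scores to become uninformative, which the recorded exploration times would reveal.

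Each group's mean index should therefore track its true novelty preference at this delay, with sampling scatter but little systematic distortion. Groups that prefer novelty should score above zero, those with weaker preferences should score lower, and an indifferent group should lie near zero. The result describes preference after two minutes and leaves longer-term retention untested.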